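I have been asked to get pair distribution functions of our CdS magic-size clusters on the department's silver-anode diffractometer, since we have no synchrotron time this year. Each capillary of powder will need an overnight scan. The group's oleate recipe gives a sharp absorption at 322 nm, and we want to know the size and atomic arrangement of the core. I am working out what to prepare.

Ordinarily I would precipitate the oleate batch, but purification can turn some clusters into ordinary quantum dots, making the core look larger and more ordered. I will therefore make the cadmium precursor with phenylacetic acid from the outset. Temperature needs controlling through drying, storage and that long scan, because even powder can switch to the 311 nm isomer at 15 °C and back at 50 °C. Other labs report mixed results, so I will compare absorption before washing, after drying and after scanning, watching for shifts or new longer-wavelength absorption.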